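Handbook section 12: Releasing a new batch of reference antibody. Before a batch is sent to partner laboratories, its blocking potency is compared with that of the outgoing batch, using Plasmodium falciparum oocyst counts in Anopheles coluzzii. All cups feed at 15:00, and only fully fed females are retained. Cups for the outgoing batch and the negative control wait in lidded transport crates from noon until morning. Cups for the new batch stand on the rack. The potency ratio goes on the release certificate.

The crates shut out light. Darkness spanning the meal increases both the proportion infected and oocyst numbers, so the new batch could look too potent.

1. Enclose every cup three hours before feeding, because a common feeding time does not cancel unequal lighting.
2. Feed all cups under foil. Selecting full females is insufficient, since similar meals still yield different infections.
3. Crate them all for about 18 hours, because nobody knows which part of the dark period matters most.
4. Certify only from matched runs, since unequal ones confound batch with lighting.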